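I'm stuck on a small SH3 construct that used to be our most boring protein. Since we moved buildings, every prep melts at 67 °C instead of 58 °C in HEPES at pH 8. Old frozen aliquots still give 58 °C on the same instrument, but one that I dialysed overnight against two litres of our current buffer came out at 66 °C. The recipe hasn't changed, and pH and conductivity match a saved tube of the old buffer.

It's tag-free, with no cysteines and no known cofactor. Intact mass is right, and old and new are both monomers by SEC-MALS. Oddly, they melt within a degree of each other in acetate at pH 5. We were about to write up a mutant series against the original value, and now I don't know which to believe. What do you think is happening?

I suspect a trace metal, such as zinc or copper, from the new building's water. Even without a known metal site, surface histidines and carboxylates can bind it and stabilize the fold. Two litres can load a protein without measurably changing conductivity, and protonation of histidines or other ligands would weaken binding at pH 5. Denaturing mass spectrometry and SEC-MALS would both miss it.

Melt old, new and dialysed protein with and without 1 mM EDTA at pH 8. A return to 58 °C would support that as the metal-free value. To confirm, strip protein and buffer with pH-equilibrated Chelex, remove the resin, and check that one equivalent of the suspected metal raises Tm again. If EDTA changes nothing, dialyse against buffer made with bottled ultrapure water, then swap reagent lots. ICP-MS of both buffers can identify a metal, so keep that saved tube.

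Trust 58 °C provisionally, but if EDTA works, service the water purifier and rerun the mutants beside wild type in EDTA before writing up, since mutations could also alter metal binding.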